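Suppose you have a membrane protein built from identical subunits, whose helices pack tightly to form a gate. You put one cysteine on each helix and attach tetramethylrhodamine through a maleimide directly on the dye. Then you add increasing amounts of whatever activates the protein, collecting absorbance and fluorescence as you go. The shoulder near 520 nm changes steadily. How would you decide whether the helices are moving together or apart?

That shoulder cannot settle it. It comes from stacked dyes, and stacking takes room to turn as well as closeness. A gate that spreads and loosens may therefore stack more. The explanation is unproven and the evidence narrow, so calibrate the shoulder against known states. For direction, measure anisotropy at about 0.05 and 0.5 dye per subunit. Neighboring dyes exchange energy, which depolarizes their emission. If the heavily labeled sample climbs toward a steady sparse control, the sites are separating, provided that lifetimes stay constant, since quenching also raises anisotropy.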